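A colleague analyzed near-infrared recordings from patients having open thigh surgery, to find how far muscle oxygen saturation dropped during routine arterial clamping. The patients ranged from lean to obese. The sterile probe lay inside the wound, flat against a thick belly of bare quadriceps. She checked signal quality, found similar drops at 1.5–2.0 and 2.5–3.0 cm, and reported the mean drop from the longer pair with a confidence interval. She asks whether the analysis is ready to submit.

A near-infrared saturation reading blends the tissues within the volume that the light samples. With a probe on the skin, that volume includes subcutaneous fat, which desaturates less than muscle and can reduce the drop at both separations similarly. Agreement is then weak reassurance, and a reviewer should ask for drops plotted against adipose thickness and for total hemoglobin compared between pairs.

Her probe, however, lay on bare quadriceps. The light entered and left the muscle without crossing the subcutaneous layer, regardless of the patient's build. That layer cannot have diluted the signal, so there is no reason to request skinfolds or adjust for its thickness.

Her analysis can go ahead as it stands. Each patient's drop is the stable saturation before clamping minus the saturation at a consistent time afterward, and the mean with its confidence interval is a suitable summary. The shorter pair shows that the choice of separation mattered little. She should state the probe placement in her methods and submit the result as local muscle desaturation.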